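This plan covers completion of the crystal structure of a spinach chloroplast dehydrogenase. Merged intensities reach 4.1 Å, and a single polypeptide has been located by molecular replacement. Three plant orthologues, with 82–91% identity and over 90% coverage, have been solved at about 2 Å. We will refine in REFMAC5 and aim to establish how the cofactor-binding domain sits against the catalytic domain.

A quick job with riding hydrogens would probably leave R free about half a percentage point too high, even though they introduce no parameters. We will therefore enter MAKE HYDROGEN NO everywhere. The penalty is unexplained and says nothing about clashscore, so persistent clashes will prompt a side-by-side check. We will retain automatic X-ray weighting, since a cautious fixed weight generally fits the free reflections less well.

ProSMART restraints will be prepared from the closest and most different orthologues, singly and in pairs, and from all three. Each set will guide 40 cycles with jelly-body restraints disabled (EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02, EXTERNAL DMAX 4.2). A subsequent 20-cycle job will substitute jelly-body restraints at sigma 0.01, freeing the model to follow our measurements.

We will adopt the candidate minimising R free + c × (its shortfall from the top MolProbity percentile), with c the ratio of R free range to percentile range, or zero for identical percentiles. Ramachandran statistics and difference maps will be reviewed before domain positions are interpreted.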